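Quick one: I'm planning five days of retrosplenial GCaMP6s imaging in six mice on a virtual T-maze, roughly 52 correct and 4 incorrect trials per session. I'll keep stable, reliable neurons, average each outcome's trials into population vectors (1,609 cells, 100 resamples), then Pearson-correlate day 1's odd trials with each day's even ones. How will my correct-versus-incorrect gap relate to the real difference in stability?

A trial-averaged population vector contains the true pattern plus noise whose variance falls with the number of trials. That noise pulls Pearson correlations towards zero. After your odd/even split, each correct vector averages about 26 trials and each incorrect vector only about two, so the incorrect vectors carry roughly 13 times the noise variance.

That would be harmless only if single trials were almost noiseless, which cortical calcium responses aren't, even in reliable cells. As a rough illustration, if single-trial noise variance equals signal variance, correlations are multiplied by 26/27, or 0.96, for correct trials and 2/3 for incorrect ones. An identical true stability of 0.8 would read as about 0.77 versus 0.53. Having 1,609 cells and 100 resamples makes those biased values more precise without bringing them together.

So your gap will overstate any real advantage for correct trials, and you should expect one even if there is no true difference. It could also hide an advantage for incorrect trials.

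Within each mouse and session, subsample correct trials to match the incorrect count in every resample, then compare outcomes. Also compare each cross-day correlation with its own within-day odd/even value, to separate drift from poor reliability. With two error trials per half, those estimates will be noisy, so assess uncertainty across mice and collect more errors if you can, through longer sessions or a harder task.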